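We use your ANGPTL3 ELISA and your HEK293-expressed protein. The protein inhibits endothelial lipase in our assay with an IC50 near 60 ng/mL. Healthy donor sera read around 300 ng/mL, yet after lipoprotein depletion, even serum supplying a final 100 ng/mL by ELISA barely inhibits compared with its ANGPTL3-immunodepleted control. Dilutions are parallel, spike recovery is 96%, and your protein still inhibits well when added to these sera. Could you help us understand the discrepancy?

The likeliest explanation is that endothelial lipase inhibition requires trimers. HEK293 protein is mostly trimeric, whereas serum ANGPTL3 appears to be mostly full-length, probably inactive monomer. A two-epitope ELISA counts both, plus some fragments, so your 100 ng/mL could contain well under 50 ng/mL of trimer. Parallelism and spike recovery cannot reveal this.

To check your sera, use one N-terminal monoclonal for both capture and detection. Capture occupies a monomer's only epitope, so only oligomers give signal. Calibrate with protein confirmed as trimeric by blue native PAGE, and test for ANGPTL3/8 cross-reactivity. Assay Superdex 200 fractions for trimer, total antigen and activity, expecting an early trimer peak and a larger, overlapping monomer peak. Spiked wild type should raise the first, and monomeric L124A the second. Monomer elutes unexpectedly early, so confirm it by immunoprecipitation and blue native PAGE.

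Lipoprotein depletion could also remove or damage an active pool, since some ANGPTL3 associates with lipoproteins. Measure it before and after depletion, process recombinant-spiked serum alongside, and try a gentler method if activity falls. Alternatively, your immunodepletion may leave active N-terminal fragments in the control. An N-terminal depleting antibody would address that. Finally, native protein may read high against the recombinant calibrator.

To check cleavage and quantity, blot immunoprecipitates with N- and C-terminal antibodies beside known amounts of recombinant protein, including the immunodepleted serum. Denaturing blots cannot distinguish monomer from trimer. Targeted mass spectrometry is the fallback for quantity.

Please send us your lot numbers and depletion protocols so we can check which domains the antibodies recognise. Meanwhile, report the ELISA values as total immunoreactive ANGPTL3, and avoid reading them off the recombinant inhibition curve.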